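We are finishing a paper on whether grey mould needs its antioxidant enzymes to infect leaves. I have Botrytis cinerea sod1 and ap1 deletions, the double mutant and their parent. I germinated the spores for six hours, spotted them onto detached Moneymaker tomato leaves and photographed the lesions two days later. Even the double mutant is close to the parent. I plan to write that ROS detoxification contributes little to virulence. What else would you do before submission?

Repeat the comparison on several hosts in parallel, including attached leaves, before writing that sentence. Detached tomato can make a substantially weakened detoxification mutant look nearly normal. Your pregermination adds to the problem by making spores more tolerant of the oxidative burst.

1. Verify the strains. Independent transformants should match, with normal germination and growth in the absence of stress. A generally unfit mutant cannot answer your question.

2. Run attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato. Keep them all, because Arabidopsis may miss the ap1 defect yet distinguish the double mutant from sod1. Allow three runs, five plants per host and three or more inoculations per strain on each plant.

3. Switch to ungerminated spores at 100,000/mL. Spot 20 µL in Gamborg's B5 plus 25 mM glucose on bean and tomato. Use B5 plus 50 mM glucose and 0.3% agar for Arabidopsis. On N. benthamiana, lay spore-bearing water-agar plugs over 10 µL of the bean medium.

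4. Measure between 48 and 60 hours. Take the droplet area off each infected area and normalise to the parental mean from the same host and run. Report how often lesions form as well.

5. Analyse size with strain, host and strain × host terms, accounting for plant and run. If the interaction is supported, give each host its own estimates.

6. Test the mechanism on wild-type and RBOHD activation-impaired Arabidopsis, avoiding the knockout's growth and hormone changes. Compute R = (mutant/parent on impaired plants) / (mutant/parent on wild-type plants) and its confidence interval. This discounts the parent's own small gain. R above one indicates that the mutant benefits more, though you should expect incomplete recovery.

Restrict any claim of dispensability to the assays you ran. The host ranking has little evidence behind it, so pilot your cultivars and compare Moneymaker leaves on and off the plant before crediting species differences.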